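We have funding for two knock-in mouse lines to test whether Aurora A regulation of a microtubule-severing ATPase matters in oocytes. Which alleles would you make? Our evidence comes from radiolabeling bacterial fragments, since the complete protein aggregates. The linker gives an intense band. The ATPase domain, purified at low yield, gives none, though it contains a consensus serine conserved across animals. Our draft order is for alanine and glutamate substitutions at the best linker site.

Hold the mouse order until you have tested shorter pieces around the ATPase serine. A whole domain from bacteria can be blank, possibly through misfolding, while part of it is phosphorylated efficiently. The frequency is unknown, but checking costs far less than spending both lines on a dispensable site.

Make a fragment of about 200 residues and a nested one of about 120, ending in loops and keeping the serine well flanked. Record solubility and assay with Aurora A plus TPX2, alongside kinase-dead, tag-only and no-substrate reactions. Compare signal above background per mole. Reproducible, kinase-dependent labeling of either keeps the region eligible. If neither labels, adjust the boundaries, and provisionally exclude it only when short, soluble versions fail.

Confirm candidate residues by alanine substitution and seek their phosphorylation in native protein, since truncation can expose buried sites. Next, test alanine and glutamate versions of conserved sites from every positive region in null cells, disregarding band intensity. Failure of both could mean structural damage or a need for phosphate turnover. Choose your two alleles from the native-protein and rescue evidence together.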